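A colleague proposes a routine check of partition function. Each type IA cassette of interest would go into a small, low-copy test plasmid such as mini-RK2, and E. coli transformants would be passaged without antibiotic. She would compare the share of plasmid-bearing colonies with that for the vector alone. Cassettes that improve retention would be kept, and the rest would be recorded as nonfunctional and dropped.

The plan is sound for accepting cassettes, but its rule for rejecting them can discard functional ones. In DH5α, the RA3 cassette between lac operators gives mini-RK2 no evident advantage over the empty vector. The same cassette on a backbone carrying lacIq holds the plasmid in roughly two thirds of cells after 20 generations, instead of about a tenth. Blocking of ParB spreading, and of the resulting gene silencing, is the likely reason.

She should first make sure that her empty vector is lost rapidly, since mini-RK2 can be almost perfectly maintained in DH5α. If it persists, weakening the trfA promoter will not be enough. She should combine that change with RK2 korA and korB, without incC, in a trimmed backbone.

For RA3, she should use operators and lacIq from the outset. The need has not been established for other cassettes, so her simple comparison remains the right first round for those, and a clear positive needs no further work.

Every negative should go into a second round. In that construct, two symmetric lac operators bracket the entire cassette, while lacIq, the origin, the replication genes, the marker and any reporter sit outside. The medium should be free of IPTG. The control must be the same lacIq backbone without the cassette, so that an effect of the added DNA is not credited to partition.

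In both rounds, she should start from selected cultures, remove the antibiotic, and plate nonselectively at once and after 20 and 40 generations. She can identify carriers by replica plating or, with a xylE reporter, more quickly by spraying with 10 mM catechol. Retention is the number of carriers over the number of colonies scored.

I recommend proceeding with a revised rule. She should keep any cassette that clearly outperforms its own control in either round, and set aside only those that fail both.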